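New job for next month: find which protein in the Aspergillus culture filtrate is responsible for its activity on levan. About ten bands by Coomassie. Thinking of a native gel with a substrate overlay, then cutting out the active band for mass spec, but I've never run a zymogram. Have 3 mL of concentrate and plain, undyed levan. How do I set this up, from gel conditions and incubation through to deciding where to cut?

I'd use a levan agarose overlay and stain for reducing sugars with TTC (triphenyltetrazolium chloride), which works with undyed levan.

Desalt 0.5 mL to remove medium sugars, and spot dilutions on a test overlay to check sensitivity. Run an 8% Tris-glycine gel at 100 V in the cold, without SDS, reductant or heating. Load 10 to 20 µg per lane as two matching halves, including a boiled control, and notch both for alignment.

Stain one half with colloidal Coomassie. Wash the other twice for 15 minutes in 100 mM sodium acetate, pH 5, and lay it on 1% levan, 1% agarose in that buffer. Incubate wrapped at 37 °C, trying replicate lanes for 30 minutes, two hours and overnight.

Lift off the gel and heat it in fresh 0.1% TTC in 0.5 M NaOH, wearing goggles, until red bands appear. Stop with 7.5% acetic acid. Look at the overlay too. Partial endo-cleavage can make high-molecular-weight levan cloudier, so either a cloudy or a clear band is a candidate, which you can check by TLC of a plug.

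Cut the Coomassie band matching the earliest TTC signal, using relative migration because the halves swell differently. Submit the slices above and below too, and look for a GH32 protein whose abundance follows activity.

If staining fails, incubate 2 mm slices of an unfixed lane with levan and assay by DNS or TLC. If activity smears or never enters the gel, fractionate the remaining concentrate by ion exchange.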